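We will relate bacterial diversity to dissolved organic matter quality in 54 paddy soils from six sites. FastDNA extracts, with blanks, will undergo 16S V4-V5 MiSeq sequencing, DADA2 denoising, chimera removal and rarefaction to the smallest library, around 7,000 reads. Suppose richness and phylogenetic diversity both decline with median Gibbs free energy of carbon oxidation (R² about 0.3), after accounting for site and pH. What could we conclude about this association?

A depth of 7,000 reads will miss many rare variants in paddy soil, so our richness and phylogenetic diversity values will fall below the true totals. However, every library is subsampled at random to the same depth, without regard to its organic matter. This mainly adds a little noise and compresses differences among the richest soils, which would tend to weaken a correlation. To reverse the trend, the apparently poorer soils would need to hide a much larger pool of rare taxa, and nothing here suggests that. The comparison at equal depth is sound.

We would conclude that, among soils of comparable site and pH, bacterial communities are less rich and span less phylogenetic breadth where dissolved organic matter is thermodynamically harder to oxidise. The association is moderate, accounting for about 30% of the variation analysed. The two indices are related, so their agreement counts as one finding. We will report it as an association at 7,000 reads, leaving its direction open, because substrates can shape communities and communities also alter the compounds left behind.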